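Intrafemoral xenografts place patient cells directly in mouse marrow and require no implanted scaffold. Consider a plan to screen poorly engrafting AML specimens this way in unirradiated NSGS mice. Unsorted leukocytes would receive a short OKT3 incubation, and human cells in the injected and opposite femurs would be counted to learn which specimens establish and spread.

Human cells recovered from such femurs can descend from either blasts or accompanying T cells. In these mice, about half of weak specimens yield T-cell expansion after bone injection despite OKT3, and graft-versus-host disease may follow. When relying on antibody alone, incubate with 1 µg per million cells for 15–30 minutes and inject intravenously, unwashed. Findings vary across laboratories, so compare routes in a few mice, scoring CD3 and AML separately. If femoral delivery is indispensable, try physical T-cell depletion first and pilot it with CD3 monitoring.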